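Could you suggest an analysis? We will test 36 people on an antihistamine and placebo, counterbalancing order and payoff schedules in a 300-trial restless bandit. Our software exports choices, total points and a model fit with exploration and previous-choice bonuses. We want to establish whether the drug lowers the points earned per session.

Your software assumes that repetition reaches back only one trial, and when such an assumption fails, the remaining parameters make up the difference. Longer habits favour familiar arms and get scored as reluctance to explore. A drug that weakens them can thus hide a drop in exploration, which is why studies of that quantity need a fading choice history whose weight and update rate can both change.

The bias may well be in your exported parameters. But your outcome is points, which are tallied before any fitting, and no account of perseveration can alter them. Use the ordinary crossover analysis: compare each person's drug and placebo totals, allowing for session and schedule, and report the mean difference with its 95% confidence interval.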